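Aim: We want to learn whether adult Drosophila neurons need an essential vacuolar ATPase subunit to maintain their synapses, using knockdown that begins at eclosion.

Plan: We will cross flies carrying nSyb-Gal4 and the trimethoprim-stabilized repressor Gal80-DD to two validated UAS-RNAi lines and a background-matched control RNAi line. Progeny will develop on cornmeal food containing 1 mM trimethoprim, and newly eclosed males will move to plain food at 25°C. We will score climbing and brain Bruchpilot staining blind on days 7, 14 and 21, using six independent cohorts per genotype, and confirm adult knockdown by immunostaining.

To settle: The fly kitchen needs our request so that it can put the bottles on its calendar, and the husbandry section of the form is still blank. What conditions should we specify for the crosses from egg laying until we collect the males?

Our larvae will take in trimethoprim only until they stop feeding. They then spend about four days as pupae at 25°C, relying on whatever drug they carried in, just as nSyb-Gal4 is active and adult synapses are forming. If Gal80-DD decays during that gap, knockdown could begin before eclosion, and we could mistake faulty synapse assembly for failed maintenance. Both RNAi lines would share that problem, and staining older adults would not reveal it.

Raising trimethoprim above 1 mM is unlikely to close the gap. Once the repressor is stabilized, extra drug only adds to the reserve, and with ordinary clearance each doubling buys about one more half-life. Meanwhile, more antifolate risks slowing larval growth through its effects on the microbes that supply folate. Our control RNAi flies get the same food, which covers general drug effects at the planned dose, but we see little reason to increase it.

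Temperature gives us another way to limit early knockdown. Gal4-driven expression is generally weaker at 18°C, so any lapse in repression should produce less hairpin. The catch is that cooling roughly doubles the time spent without feeding. However, drug clearance and protein turnover should slow along with development, so twice the days need not mean twice the loss. Going colder still would cost us viability for little further benefit. We are fairly confident that 18°C will reduce early knockdown, though less sure it will prevent it. Cool rearing may shift baseline climbing, but all genotypes will share that history.

We will request cornmeal food with 1 mM trimethoprim and specify 18°C from egg laying until collection, with our usual humidity and light cycle. The kitchen should allow about three weeks per cohort, and males will move to plain food at 25°C on the day they eclose. In the first cohort, we will also stain newly eclosed brains for the subunit and Bruchpilot, and attribute later defects to maintenance only if both start at control levels.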